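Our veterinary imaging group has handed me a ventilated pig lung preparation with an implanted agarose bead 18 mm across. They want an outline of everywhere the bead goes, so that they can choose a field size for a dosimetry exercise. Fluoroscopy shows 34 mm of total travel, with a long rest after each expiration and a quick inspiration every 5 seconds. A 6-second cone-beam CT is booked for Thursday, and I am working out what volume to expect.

Geometry gives me a static volume of πd³/6 = 3.1 cc. With amplitude A = 1.7 cm, half the travel, adding πd²A/2 brings the true envelope to 11.7 cc.

I doubt Thursday's scan will show that, although it spans a breath. The bead rests at expiration, and too few projection angles will catch it elsewhere. With such motion, the visible envelope gives way abruptly. A 2 cm target keeps its whole path through 10 mm amplitude, yet shows only about 1.2 times its static volume from 15 mm. My bead travels almost twice its diameter, so I could get a convincing outline of just 3.7 cc. A field fitted to that would miss much of the path.

That estimate is provisional, because the rule rests on one target size in a phantom. I will step through ventilator amplitudes to locate our transition.

For the field itself, I will obtain a 4DCT maximum intensity projection and confirm it with a 60-second scan, using −600 HU and manual cleanup in a fixed lung window throughout.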